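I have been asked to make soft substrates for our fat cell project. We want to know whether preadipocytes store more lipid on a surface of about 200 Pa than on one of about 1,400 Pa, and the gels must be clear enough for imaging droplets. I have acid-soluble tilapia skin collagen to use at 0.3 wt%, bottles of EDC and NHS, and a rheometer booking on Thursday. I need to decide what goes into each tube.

My habit would be to neutralize the collagen and use one NHS for every two EDC, but neutralizing promotes cloudy fibrils, and at that ratio stiffness does not follow dose linearly. I will fix the NHS:EDC molar ratio at 0.1 and let the dose set the modulus.

My calibration tubes will therefore contain final EDC concentrations of 22, 50 and 100 mM, with 2.2, 5 and 10 mM NHS. I expect storage moduli near 150, 800 and 1,500 Pa, which bracket both targets. A 10 mM tube would barely gel, and going beyond 100 mM only approaches a plateau.

The collagen stays in HCl at pH 3. I will dissolve the crosslinkers in water with the same NaCl level for every gel, mix everything ice-cold, spin briefly and pour 2 mL per 35 mm dish. After a night at 25 °C, the gels get six 40-minute PBS washes.

These expectations rest on one laboratory's collagen, so I will measure mine at 37 °C after 24 hours and interpolate between neighboring doses. I must also check whether preadipocytes need an adhesive coating.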